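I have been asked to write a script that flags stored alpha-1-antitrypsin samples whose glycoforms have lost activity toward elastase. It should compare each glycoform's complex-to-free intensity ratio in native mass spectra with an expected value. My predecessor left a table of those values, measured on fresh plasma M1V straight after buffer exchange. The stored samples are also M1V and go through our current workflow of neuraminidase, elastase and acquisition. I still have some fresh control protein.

I should rebuild the expected values on desialylated control protein before I write any flagging rule, and I expect each fucose pair to need just one value.

The old table is tempting because neuraminidase leaves fucose attached. However, core fucose only gives M1V an advantage while sialic acid is present. It probably steers the glycan's tips toward the reactive center loop, though that explanation is inferred. With the old values, my script would expect too much relative binding from fucosylated molecules and could label sound samples as selectively damaged.

This is the order I will work in.

1. I will assay untreated and digested control aliquots with the same substoichiometric elastase dose that the stored samples receive. I must confirm complete digestion, since a leftover sialic acid (291 Da) could pass for two fucoses (292 Da).
2. I will pair resolved peaks differing only by 146 Da. Any M3, which is 14 Da lighter, stays separate because it lacks the fucose effect even when sialylated.
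3. Across at least three independent experiments, I will calculate R = complex intensity/free inhibitor intensity and F = R(monofucosylated)/R(non-fucosylated).
4. If the digested F and its uncertainty sit within our tolerance around one, that pair gets a shared reference. If F is high, I will look for residual sialylation and overlapping adducts. Untreated pairs keep separate references.
5. I will set flagging limits from the scatter of the digested controls, and make the script require a matching protein, variant, treatment and dose.

My report should say that these are intensity ratios, not binding constants, and that a pass describes the digested sample. I also cannot copy the shared value rule to other inhibitors. Antichymotrypsin keeps glycoform differences after desialylation, so anything new gets its own comparison.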